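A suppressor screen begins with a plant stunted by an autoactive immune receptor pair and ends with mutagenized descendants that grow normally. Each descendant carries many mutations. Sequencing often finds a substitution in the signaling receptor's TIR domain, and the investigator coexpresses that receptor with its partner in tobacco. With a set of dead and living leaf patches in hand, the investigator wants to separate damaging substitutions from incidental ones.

Consider how each observation arises. A plant recovers when signaling at native expression falls too low to stunt it. A tobacco patch dies when an overexpressed complex signals enough to kill it. One weakened receptor can satisfy both conditions, whichever trigger is used, so a dead patch cannot clear a substitution.

We therefore need a test in which the domain works unaided. Take a TIR fragment that is autoactive in its wild-type form and contains the site. Introduce the substitution, express it alone beside wild-type and GFP controls, and score after roughly three days. Also test the full-length variant with its autoactive partner and, separately, with its normal partner plus effector. Because missing protein also prevents death, immunoblot both formats before collapse.

Either assay can expose a defect, so the rule follows: reproducibly reduced death in either, with normal accumulation, means impairment. Only activity in both suggests a passenger.

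How often fragments flag harmless changes is unknown. Check with a neutral variant, and settle discordant cases and suspected passengers by crosses.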